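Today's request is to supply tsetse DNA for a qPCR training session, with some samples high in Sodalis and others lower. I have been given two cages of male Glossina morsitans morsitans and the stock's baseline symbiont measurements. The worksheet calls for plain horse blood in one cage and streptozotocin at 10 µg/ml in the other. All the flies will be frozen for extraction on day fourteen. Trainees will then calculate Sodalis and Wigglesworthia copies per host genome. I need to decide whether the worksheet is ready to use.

This concentration would worry me if I needed offspring. Females fed 2.5–20 µg/ml suffer ovarian atrophy and stop depositing after one cycle despite unchanged Wigglesworthia, which is why breeding lines are started on a continuous 0.5 µg/ml. But these are males headed for the freezer, and nobody is measuring their reproduction or physiology. I only need their DNA, and partial depletion will do. I will feed 10 µg/ml as written, freeze both groups on day fourteen and run a few extracts beforehand to confirm that their Sodalis levels differ.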